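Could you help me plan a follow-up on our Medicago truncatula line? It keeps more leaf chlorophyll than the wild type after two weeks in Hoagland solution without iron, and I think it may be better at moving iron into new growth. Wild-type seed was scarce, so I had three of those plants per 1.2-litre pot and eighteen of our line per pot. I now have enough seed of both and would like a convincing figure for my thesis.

Your first job is to find out whether the difference survives equal planting. Each wild-type plant had 400 ml, while each plant of your line had about 67 ml. Since the amount of a nutrient available to one plant is its concentration times the pot volume divided by the plant count, the wild type had six times as much manganese and zinc.

That could produce your result by itself. Iron-deprived Arabidopsis takes in both metals through its activated iron-uptake machinery, and they apparently make the leaves yellower. Dense planting lessens both their accumulation and the chlorosis. This is not established for Medicago, but simply repeating your layout would leave genotype and density inseparable.

1. Grow both genotypes at three plants per pot for the main comparison. Get your sample size from extra pots, and count the pot as the replicate.
2. Also grow both at twelve and eighteen per pot to learn how much density matters in this species.
3. Include iron-sufficient pots for every combination.
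4. Make the deficient medium with standard Hoagland manganese, zinc and sulphate. Cutting both metals could hide symptoms, as could sulphur starvation, though that effect differs among species.
5. Fix the dates of solution changes in advance for all pots. Their effect is unknown, and dropping them to use up iron might also drain manganese and zinc.
6. Take discs from young leaflets produced during treatment and extract them in darkness with pure acetone. From the absorbances at 661.6 and 644.8 nm, calculate 7.05 × A661.6 + 18.09 × A644.8 to obtain µg of chlorophyll per ml. Multiply by the extract volume, then divide by the area sampled.
7. Measure iron, manganese and zinc in matching leaflets, because colour alone cannot demonstrate better iron delivery.

If your line retains more of its control chlorophyll at matched density, you have your figure. If the gap closes, the original planting is the likely explanation.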